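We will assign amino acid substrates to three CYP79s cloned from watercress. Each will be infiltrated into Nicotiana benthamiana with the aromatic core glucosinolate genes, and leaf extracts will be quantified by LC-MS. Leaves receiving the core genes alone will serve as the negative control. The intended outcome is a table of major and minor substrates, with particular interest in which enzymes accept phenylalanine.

Benzyl glucosinolate will be analysed without blank subtraction. Core genes alone yield roughly 1 nmol/g fresh weight, but this can disappear when an active CYP79 is present, so deducting it could erase a minor activity.

Every batch will also include CYP79D2, which uses valine and isoleucine, with identical downstream genes and strain doses. Tables will show all products for the candidates and both controls, with detection limits. Lower benzyl levels with CYP79D2 will establish that the background is unstable. Because evidence for suppression is limited to highly active enzymes, CYP79D2 will not become a substitute blank.

For candidate mean M and core-only mean B, we will attribute max(0, M − B) to M to the enzyme, before sampling error and assuming it does not stimulate host production. A significant excess over B will support phenylalanine use. A match to B will be scored as unresolved, since the enzyme could supply all of it, and will prompt a microsomal oxime assay with phenylalanine alone.

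Rankings will remain provisional until repeated with the aliphatic core genes, which can change the profile.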